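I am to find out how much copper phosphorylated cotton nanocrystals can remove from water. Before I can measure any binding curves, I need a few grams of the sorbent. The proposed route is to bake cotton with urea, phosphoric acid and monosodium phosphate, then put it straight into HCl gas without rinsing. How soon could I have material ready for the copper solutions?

The bake sets my timetable. I would naturally stop once the cotton seemed dry, but after an abbreviated cure, unrinsed material blackens almost the moment HCl gas touches it at room temperature. That cannot be reversed, and I would be remaking my sorbent instead of measuring copper uptake.

A 72-hour cure at 105 °C prevents this. I'll vent the oven, ignore early dryness, and leave the tray in place when its surface browns slightly. Three whole days of curing go into my calendar ahead of hydrolysis, and the binding curves move to next week.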